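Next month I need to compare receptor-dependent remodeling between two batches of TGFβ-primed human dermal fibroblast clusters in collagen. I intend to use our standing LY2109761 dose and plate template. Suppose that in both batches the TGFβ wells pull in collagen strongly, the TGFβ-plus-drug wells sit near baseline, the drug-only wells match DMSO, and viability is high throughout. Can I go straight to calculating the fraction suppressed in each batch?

I should keep our dose and do the calculation. I would worry if remodeling persisted under a high dose despite silent SMAD, since 20 µM LY2109761 drives these clusters to remodel through MEK–ERK, whereas 2 µM holds them back. That would send me to lower doses and a test of the drug alone.

On these readings, though, my dose suppresses remodeling, harms nothing, and stimulates nothing by itself. That is all I need from it. I'll calculate suppression against each batch's vehicle controls and compare the two.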